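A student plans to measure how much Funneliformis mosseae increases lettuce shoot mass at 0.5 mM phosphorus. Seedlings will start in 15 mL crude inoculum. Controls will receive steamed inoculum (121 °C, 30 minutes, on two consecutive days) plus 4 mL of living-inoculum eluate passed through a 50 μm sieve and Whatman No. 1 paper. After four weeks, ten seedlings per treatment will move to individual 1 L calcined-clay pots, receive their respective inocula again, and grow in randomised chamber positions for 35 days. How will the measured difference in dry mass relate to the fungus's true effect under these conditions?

Let's start with whether live fungus could reach our controls and shrink the difference. F. mosseae spores are roughly 100–250 μm across, against a 50 μm sieve and paper retaining particles of about 11 μm. Bacteria pass, as intended, but any tiny hyphal scraps have little capacity to colonise. Two rounds at 121 °C far exceed what the fungus survives, and it has no airborne spore stage to carry it between pots. We would need substantial, early colonisation to shift control mass, and an occasional splash during 35 days is unlikely to supply that.

Next we can ask whether steaming fertilises the controls. If roughly 15–20 g of inoculum releases an extra 5–10 mg of phosphorus per kilogram, we gain about 0.1–0.2 mg per dose. Our feed contains 15.5 mg per litre, so that equals only around 10 mL of feed.

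Finally, we compare the timescales. Colonisation usually establishes in roughly two to four weeks, and we allow nine, beginning with roots packed into inoculum and adding more at transplanting. The fungus has time to affect growth.

We should therefore expect the difference in shoot dry mass to be a fair estimate of the fungus's true effect under these conditions, with no substantial masking. Stained roots at harvest should confirm colonised treated plants and essentially clean controls. The benefit need not be large at 0.5 mM phosphorus, but a small or even negative difference would reflect the real response to this feed and substrate.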